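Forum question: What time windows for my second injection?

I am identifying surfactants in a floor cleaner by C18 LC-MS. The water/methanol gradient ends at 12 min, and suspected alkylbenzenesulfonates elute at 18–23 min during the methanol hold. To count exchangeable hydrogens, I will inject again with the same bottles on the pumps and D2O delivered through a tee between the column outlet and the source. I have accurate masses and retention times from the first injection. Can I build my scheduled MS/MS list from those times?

Best answer: Yes. Retention times become unreliable when the separation itself runs in D2O/MeOD. Then surfactants with a polar head and long apolar tail that normally elute in the hold can come out many minutes earlier, near the gradient's end. Your D2O enters after the column, so the compounds are separated in ordinary water and methanol both times. That effect does not apply, and you can schedule as usual.

1. Inject a standard with the tee flowing and note any small time offset caused by the plumbing or added flow.

2. Centre each window on the original retention time, corrected for that offset. Use your usual tolerance, making sure it covers the full width of the late peaks.

3. Check the extent of exchange with a standard whose ion retains a known number of exchangeable hydrogens. Ordinary solvent is still reaching the source, so expect a mixture of partly and fully exchanged ions.

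4. For each candidate, count the n hydrogens on O, N or S in the neutral molecule. With full exchange, [M+D]⁺ lies (n+1) × 1.00628 above the normal positive ion, and [M−D]⁻ lies (n−1) × 1.00628 above the normal negative ion. An alkylbenzenesulfonic acid has n = 1, so its anion should keep the same m/z.

5. Put these precursors on an inclusion list, adding partly exchanged forms where needed, and isolate about 1 m/z. Inspect the accurate masses carefully, because a carbon-13 peak sits only 0.0029 Da below a single deuterium shift.

6. Pair the peaks by retention time, and confirm them by accurate mass and corresponding fragments. Take the count from the precursor, since fragments can acquire deuterium in the collision cell.

If a peak is weak with the tee running, check dilution and spray stability. Your homologues should appear in the same order and at essentially the same times as before.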